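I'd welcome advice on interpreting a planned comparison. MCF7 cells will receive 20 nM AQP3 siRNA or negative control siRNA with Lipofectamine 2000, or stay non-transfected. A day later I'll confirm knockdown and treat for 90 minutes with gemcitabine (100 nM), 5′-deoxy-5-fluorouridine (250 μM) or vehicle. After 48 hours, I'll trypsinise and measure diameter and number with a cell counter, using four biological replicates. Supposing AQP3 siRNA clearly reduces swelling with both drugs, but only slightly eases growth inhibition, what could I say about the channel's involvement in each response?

Once loaded into RISC, an siRNA repeatedly cleaves its target, including newly induced transcripts, and silencing usually lasts several days. Fading knockdown could hide a contribution, but your endpoint is only about 72 hours after transfection, and growth arrest slows dilution of the siRNA. The reduced swelling, measured in the same cells at the same time, also shows that silencing had a functional effect through to your readout.

Comparing each drug with its matching siRNA-plus-vehicle group, you could say that AQP3 contributes substantially to swelling with both drugs and modestly to growth inhibition. The responses are partly separable, with most growth inhibition persisting when AQP3 is reduced, as expected for drugs that directly disrupt DNA synthesis.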